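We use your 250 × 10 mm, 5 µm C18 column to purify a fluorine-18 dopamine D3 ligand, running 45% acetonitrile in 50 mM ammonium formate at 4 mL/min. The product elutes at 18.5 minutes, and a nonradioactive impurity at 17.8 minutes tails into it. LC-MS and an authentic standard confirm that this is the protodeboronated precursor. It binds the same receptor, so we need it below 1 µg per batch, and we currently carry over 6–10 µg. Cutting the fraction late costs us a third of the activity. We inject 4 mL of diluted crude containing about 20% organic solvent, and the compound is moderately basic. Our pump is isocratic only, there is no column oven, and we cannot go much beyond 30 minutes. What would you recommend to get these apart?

I would switch to a pentafluorophenyl (PFP) column of the same dimensions. C18 barely distinguishes an aryl fluoride from its hydrogen analogue, whereas PFP often separates them well. Start at 35 to 40% acetonitrile in your current buffer at 4 mL/min, aiming for elution at 22 to 26 minutes. Basic compounds can be strongly retained on PFP, so scout with cold standards first. Also try 55 to 60% methanol, watching the pressure.

Meanwhile, try 41 to 42% acetonitrile on your C18 for a modest gain within your time limit. Unadjusted ammonium formate buffers poorly, and amines tail on silanols at that pH, so lower it to about 3.5 with formic acid if you haven't already. You will then probably need less acetonitrile. Keep the sample's organic content well below the eluent's.

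Compare conditions using a full 4 mL of decayed crude spiked with product standard, because tailing depends on load. If a tenth of that load separates much better, try halving your precursor, which should also reduce the impurity. Collect 15 second fractions across the product's leading edge and assay them by LC-MS to set the cut.

If you still exceed 1 µg, collect the whole peak, dilute, trap on a C18 cartridge and repurify. Another 25 minutes costs about 15% in decay, plus handling losses, against the third you lose now.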